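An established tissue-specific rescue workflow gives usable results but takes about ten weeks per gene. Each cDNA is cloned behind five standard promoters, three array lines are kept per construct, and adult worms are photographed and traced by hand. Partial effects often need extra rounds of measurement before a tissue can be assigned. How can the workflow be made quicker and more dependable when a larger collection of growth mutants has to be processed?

I would automate the measurement and tighten staging first, since repeat rounds are the most avoidable delay. Synchronise with a two-hour egg lay, keep worms well fed at 20°C, and image at a fixed time after L4 so that slow development isn't mistaken for small size. WormSizer or CellProfiler's WormToolbox can replace most tracing once checked against about 50 hand-measured animals.

Next, make the five promoters into ready-to-use Golden Gate or Gateway vectors with an SL2-linked fluorophore. Each cDNA is then cloned once, and every line reports its own expression. For hypodermal Smad rescue, prefer elt-3, since the collagen promoters rol-6 and dpy-7 can be active without restoring length. This varies between labs, so check with a known gene. Validate each promoter across larval and adult stages, and process genes in overlapping batches. Where expression data suggest a tissue, start with that promoter and a native rescue control. Otherwise, inject all five in parallel.

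Keep three lines, but schedule three replicates from the outset, each with about 30 carriers and 30 non-array siblings per line. Score the percentage of the size deficit restored against a preset threshold, treating lines as the independent units. Reproducible partial rescue should prompt a second promoter or a tissue combination, because more measuring won't explain it. Include constructs that failed alone before excluding their tissue, as a hypodermal one may still add to pharyngeal rescue.

Reserve single-copy insertions for genes whose lines disagree, and tissue-specific auxin degradation for testing where a gene is necessary. Pilot the new workflow on two genes you have already assigned before committing the collection.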